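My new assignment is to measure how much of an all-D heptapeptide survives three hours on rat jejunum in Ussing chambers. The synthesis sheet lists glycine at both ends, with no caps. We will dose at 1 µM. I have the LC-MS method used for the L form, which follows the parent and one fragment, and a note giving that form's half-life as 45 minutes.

Those uncapped glycines matter, because glycine has no D form and can be trimmed despite D neighbors. Instead of assuming near-complete survival, I'll double the L half-life to 90 minutes. That leaves 2^(−180/90), or 25%, so I'll expect about 250 nM and calibrate down to 10 nM. The dominant fragment may switch, so I'll extend the method to cover losses from each end and both together. Support for the factor is thin and labs disagree, so I'll check it with an early time course.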